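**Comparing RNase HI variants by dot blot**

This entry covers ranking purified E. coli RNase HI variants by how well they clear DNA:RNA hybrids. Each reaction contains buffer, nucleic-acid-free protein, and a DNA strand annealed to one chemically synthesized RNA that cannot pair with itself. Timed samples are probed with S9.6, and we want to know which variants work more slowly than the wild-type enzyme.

The usual approach is to read spot intensity as hybrid remaining, and its weakness is that S9.6 also recognizes double-stranded RNA. That matters for DNA extracted from cells, where structured RNA can carry over in amounts that differ by strain. Such samples need RNase III, with only the further loss caused by RNase H being counted. Here, the sole RNA has no RNA partner and cannot fold into a duplex, so read the spots directly.

1. Start all reactions from one substrate mix and use equal protein concentrations, so that differences reflect activity.
2. Include a tube without enzyme to define the starting signal, and the DNA strand alone to define background.
3. Stop timed samples with excess EDTA, because the enzyme requires magnesium.
4. Spot equal volumes beside a dilution series of intact substrate, so that you can recognize saturated spots.
5. Calculate the fraction remaining as (sample − background) / (no-enzyme control − background), using spots in the linear range.
6. Rank the variants by how quickly that fraction falls. Repeat close comparisons, because blots are semiquantitative.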